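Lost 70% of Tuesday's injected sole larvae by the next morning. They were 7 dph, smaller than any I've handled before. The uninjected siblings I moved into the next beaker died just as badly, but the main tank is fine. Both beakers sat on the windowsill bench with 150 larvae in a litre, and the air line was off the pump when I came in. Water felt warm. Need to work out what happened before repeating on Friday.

The beakers almost certainly killed them, most likely through heat and low oxygen together. The uninjected siblings died just as badly and the main tank is fine, so I have no reason to blame the injections or the batch. A litre on a windowsill warms quickly, and with the air off, 150 larvae had little margin. Ammonia or rough transfer may have added to it.

Before Friday, I'll put a beaker of water in the same spot with a min/max thermometer to see how hot it gets. I'll also hold 20 to 30 uninjected larvae overnight in the new setup: several litres of tank water, no more than about 30 larvae per litre, away from the window and in a water bath within 1 °C of the main tank. The air line gets clipped on and set to a gentle bubble, and I'll check temperature and oxygen before leaving, aiming for over 80% saturation.

If those larvae still die, I'll suspect handling or residue in the containers, and switch to a mesh-bottomed pot floating in the main tank. They should be moved in water with a wide-bore pipette either way.

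On Friday I'll run uninjected, anaesthetic-only and injected groups, since Tuesday's losses could have hidden injection damage. If only the injected ones die, I'll try a finer needle and less volume. If this is a germ cell transplant in Senegalese sole, I'll stay with this batch, which will be 10 dph, because cells tend to colonise better at the onset of metamorphosis than in younger larvae. That is about day 10 at 22 °C and later in cooler water, so I'll check for larvae near 5.2 mm with the eye just starting to migrate.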